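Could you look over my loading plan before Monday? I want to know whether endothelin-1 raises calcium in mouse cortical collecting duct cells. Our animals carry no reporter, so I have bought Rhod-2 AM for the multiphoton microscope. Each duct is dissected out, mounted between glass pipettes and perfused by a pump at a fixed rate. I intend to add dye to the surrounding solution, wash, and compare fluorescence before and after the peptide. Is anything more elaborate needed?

Your ordinary loading procedure is suitable. Collecting ducts are hard to label in the intact, living kidney, where Rhod-2 AM placed under the capsule enters proximal tubules but barely stains the ducts, probably because it reaches them poorly. That preparation calls for micropuncture. Your ducts are dissected free and directly exposed to dye, and isolated perfused ducts load efficiently.

Go ahead as follows.

1. Incubate with Rhod-2 AM as planned, wash, and leave about 30 minutes for de-esterification.
2. Select intact cells with diffuse cytoplasmic fluorescence, leaving out any with punctate mitochondrial staining.
3. Keep the pump setting unchanged, since increased flow raises calcium by itself.
4. Acquire about one frame per second for equal periods before and after endothelin-1, and treat other ducts with vehicle.
5. Subtract background and divide each trace by its resting fluorescence, measured between any peaks.
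6. End with ATP to show that the cells can report a rise.

Average the changes within each mouse. An increase beyond that seen with vehicle can be read as a response to the peptide.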